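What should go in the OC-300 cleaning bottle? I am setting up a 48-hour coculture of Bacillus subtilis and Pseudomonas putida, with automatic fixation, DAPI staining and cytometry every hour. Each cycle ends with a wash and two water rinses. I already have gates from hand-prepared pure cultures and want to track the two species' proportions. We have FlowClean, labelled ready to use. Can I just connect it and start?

Each fingerprint comes from cells incubated in a chamber that recently held cleaner. Residue probably explains why neat or 10% FlowClean can distort patterns despite two rinses, which could move cells across your gates. Full strength barely beats water for cell removal anyway.

Make it 1%: add 5 mL to 495 mL of ultrapure water, wash the entire sample path every cycle, and keep both rinses. Plan on about 1–4% carryover, well above 0.1%. Evidence across species is thin, so run water blanks after your cultures and compare patterns with hand-stained aliquots.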